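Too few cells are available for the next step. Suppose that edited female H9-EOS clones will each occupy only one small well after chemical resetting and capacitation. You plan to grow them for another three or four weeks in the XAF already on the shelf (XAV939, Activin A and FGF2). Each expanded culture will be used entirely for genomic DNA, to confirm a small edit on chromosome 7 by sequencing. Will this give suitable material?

Yes, it will. The medium becomes a concern when these cells are needed with an intact inactive X. They lose the XIST cloud and the H3K27me3 domain more quickly in XAF than in E8, so about a quarter are eroded after three weeks, compared with a tenth. For work that depends on X inactivation, the answer is to use E8 and keep the expansion short.

Here the only product is DNA for reading an autosomal locus. Losing inactive X marks is an epigenetic change that leaves the sequence on chromosome 7 as it was, so eroded and intact cells from a clone give the same genotype.

1. Expand each clone in XAF on your normal schedule, keeping clones separate and clearly labeled. Mixing them could make the sequence misleading.
2. Collect the cells once there are enough for your extraction kit. There is no benefit in waiting out the full four weeks.
3. Extract genomic DNA and check its concentration and purity. Prepare DNA from the unedited parent line for comparison.
4. Amplify the target with primers placed well outside the edited site. Include a reaction without template to reveal contamination.
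5. Check the product size on a gel, purify the product and sequence it in both directions.
6. Align the reads to the parental and intended sequences. Resolve overlapping traces by sequencing cloned products or by amplicon sequencing, since they may reflect two different alleles or a mixed clone.
7. Record the genotype against the clone's identifier, along with the passage at which you sampled it.

XIST measurements and H3K27me3 staining would add nothing to this genotype call, and neither would a change of medium. Use the XAF you have and sequence as soon as there is enough DNA.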